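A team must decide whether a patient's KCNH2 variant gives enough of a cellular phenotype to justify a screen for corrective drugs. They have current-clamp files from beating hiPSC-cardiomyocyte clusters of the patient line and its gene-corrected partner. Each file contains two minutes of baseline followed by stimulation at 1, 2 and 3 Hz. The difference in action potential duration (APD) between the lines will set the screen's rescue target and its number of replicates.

The customary target is the APD difference under fast pacing, but this can be too small and cancel a worthwhile screen.

To see why, approximate the difference between lines as

ΔAPD ≈ D + aΔV + bΔC,

where D is the direct repolarisation effect, V is the voltage just before the upstroke, C is cycle length, and a and b are local slopes.

Pacing sets ΔC to zero, as intended. However, ΔV develops late in diastole, so an earlier stimulus probably removes aΔV too, although that term belongs to the phenotype. Furthermore, capture requires a refractory period shorter than the stimulus interval, only 500 ms at 2 Hz. Fast pacing therefore trims away long-APD clusters.

The procedure follows from these two losses.

1. Estimate APD90 differences from both baseline and 1 Hz, averaging at least ten stable beats and correcting for two tests. Report capture at every rate.
2. Compare spontaneous clusters at overlapping cycle lengths, which minimises bΔC while preserving aΔV.
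3. Compare take-off voltage and upstroke velocity in both modes to check this inferred mechanism.

If the difference appears only spontaneously and survives rate matching, design and size the screen around spontaneous beating.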